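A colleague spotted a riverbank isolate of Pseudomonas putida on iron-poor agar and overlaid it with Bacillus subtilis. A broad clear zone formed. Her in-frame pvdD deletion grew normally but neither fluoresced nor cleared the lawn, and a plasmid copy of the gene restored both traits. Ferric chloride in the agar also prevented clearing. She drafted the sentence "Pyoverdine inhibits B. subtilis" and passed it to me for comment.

Her genetics are sound, but they establish only that pvdD is needed. Removing it might also eliminate another product that relies on pyoverdine machinery or signalling. Iron represses the same pathway, so that plate cannot separate the explanations.

The decisive experiment uses the molecule itself. She should bind filtered supernatant to C18, wash with water, elute with 70% acetonitrile, evaporate the solvent and confirm purity by HPLC. Doses spanning what the isolate produces then go on her original agar and lawn, with iron-saturated pyoverdine and solvent alongside. A faint halo would leave her broad zone unexplained.

She should also look for media or mutants that yield ample pyoverdine without clearing, comparing extracts on one agar. Assaying all fractions of wild-type and mutant extracts, including the most hydrophobic, will show whether activity travels with the pigment.

Siderophores often do starve competitors, so her sentence may survive. For now I suggested, "Inhibition requires pvdD and low iron, and the active compound has not been identified."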